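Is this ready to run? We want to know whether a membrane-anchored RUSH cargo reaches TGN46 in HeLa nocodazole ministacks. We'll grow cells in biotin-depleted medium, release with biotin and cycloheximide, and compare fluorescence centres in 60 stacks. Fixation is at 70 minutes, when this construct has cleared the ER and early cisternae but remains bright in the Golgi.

**Best answer:** Premature release is the usual worry, but your depleted medium covers that.

You are summarising many molecules with one position, which misleads when a lagging group masks an advancing one. Plant pathologists meet this when persistent leaf curling dominates a disease score and hides reduced yellowing. At 25–40 minutes in RUSH, cis and trans-Golgi network pools can likewise average to a false trans-Golgi stall. Reports are mixed, so check that in your cells if you ever interpret those times.

That distortion needs cargo at the entrance to the stack, however, and yours has cleared by fixation. Nothing remains there to drag the centre backwards. Fix at 70 minutes and compare the cargo's centre with TGN46 as planned.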